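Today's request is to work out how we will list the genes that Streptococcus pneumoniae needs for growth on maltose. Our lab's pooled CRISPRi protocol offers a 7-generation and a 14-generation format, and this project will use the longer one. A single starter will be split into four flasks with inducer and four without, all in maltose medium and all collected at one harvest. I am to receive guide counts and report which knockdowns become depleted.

Reaching for a duration correction here would risk distorting perfectly usable counts. The trouble I remember comes from comparing conditions: in pneumococcal CRISPRi pools, going from 7 to 14 generations does not simply double log2 fold changes, so division can leave false differences. My eight flasks belong to one harvest, though, and nothing will be set against a shorter screen. Induced versus uninduced is my whole comparison. I will run DESeq2 on the unaltered counts with ~ induction and report the significantly depleted guides with their target genes.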